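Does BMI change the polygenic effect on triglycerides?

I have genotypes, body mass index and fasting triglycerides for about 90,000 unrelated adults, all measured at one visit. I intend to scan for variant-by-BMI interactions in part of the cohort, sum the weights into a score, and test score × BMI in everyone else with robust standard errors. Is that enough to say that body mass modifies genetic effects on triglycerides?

**Best answer:** No, because BMI is heritable too, and triglycerides might modify its genetic effects. BMI would then contain g×TG, where g is a genetic value. Your scan would pick up g's variants, and your product would contain roughly g²×TG, which predicts triglycerides automatically. The coefficient itself is biased, so neither a holdout nor robust errors will help.

Multiply by BMI's polygenic score instead, since it does not carry g×TG. Standardize both traits and split 80:20. In the larger part, get weights for S_add and S_int from your scan's variant and interaction coefficients, and weights for S_BMI from an additive BMI scan. In the remainder, standardize the scores, confirm that S_BMI predicts BMI, and test the product in:

TG ~ S_add + BMI + S_int + S_int×S_BMI + covariates

Measured BMI stays as a main effect. Then swap the traits, redo both scans, and correct for two tests. A one-way signal supports that direction if the other test had reasonable power, though it does not establish causation. The substitution costs power and is supported mainly by simulation, so simulate null and one-way interactions on your genotypes.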